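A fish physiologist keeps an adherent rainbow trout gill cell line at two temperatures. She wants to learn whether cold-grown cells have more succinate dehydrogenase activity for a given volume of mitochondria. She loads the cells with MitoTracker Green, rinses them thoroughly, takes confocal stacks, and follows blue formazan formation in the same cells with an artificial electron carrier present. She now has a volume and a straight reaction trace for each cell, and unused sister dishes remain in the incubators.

Question 1. Do her straight traces establish native enzyme capacity?

They do not. As little as 15 minutes in 200 nM MitoTracker Green can diminish maximal activity, despite rinsing and the carrier. A partly inhibited enzyme can still give a straight trace, so her rates are probably too low. No established factor repairs them. She should assay the unlabelled sister dishes to measure native capacity and the shortfall.

Question 2. How should she obtain both measurements from one cell?

She should label with matrix-targeted GFP. The mammalian procedure uses CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, followed by a PBS wash. Trout cells need their own cooler temperature, so she must test expression there.

She then images evenly labelled, non-overlapping cells in 0.5 µm slices, deconvolves and thresholds the stacks, and calculates volume density as mitochondrial volume over cell volume.

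Next she adds 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C, confirming saturation by titration. She reads calibrated optical density (OD) outside the nucleus at 570 nm every 15 seconds, fits the linear stretch of about eight minutes, and subtracts the succinate-free slope.

The rate equals (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × optical slice thickness in cm), provided OD scales with that thickness. Dividing by volume density gives capacity per mitochondrial volume.

Question 3. What must she check before trusting the comparison?

GFP appears harmless to activity, but the evidence for both labels is narrow and comes from human cells. She should compare labelled, imaged cells with unlabelled ones, taking 20–30 of each. She must not pool old and new volumes, since GFP reads higher than MitoTracker Red and neither is known to be more accurate. If transduction fails, separate stained and unstained dishes will provide population averages only.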